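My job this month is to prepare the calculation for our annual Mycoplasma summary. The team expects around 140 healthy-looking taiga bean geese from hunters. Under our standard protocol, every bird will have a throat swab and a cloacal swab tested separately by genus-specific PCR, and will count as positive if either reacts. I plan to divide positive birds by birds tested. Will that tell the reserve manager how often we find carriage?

The first thing I want to check is what a negative bird means. If it meant only a negative throat, I would distrust the total. In hunted bean geese, throat swabs overlook nearly all the carriers that show up at the cloaca, and a survey built on them makes widespread carriage seem unusual.

Our protocol includes a cloacal swab from every goose, though. A bird with a negative throat and a positive cloaca goes into the positive count, just as it should. The tubes are tested separately and either result is enough, so all those negative throats cannot pull the rate down. I have nothing to correct for on that score.

What remains is ordinary bookkeeping. I need to confirm that the run controls pass, match the two results by bird number, and count a goose positive at both sites only once. I will call the proportion detected carriage, since it counts the carriers our swabs find. I will use the calculation as planned and send it to the manager with a 95% confidence interval.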